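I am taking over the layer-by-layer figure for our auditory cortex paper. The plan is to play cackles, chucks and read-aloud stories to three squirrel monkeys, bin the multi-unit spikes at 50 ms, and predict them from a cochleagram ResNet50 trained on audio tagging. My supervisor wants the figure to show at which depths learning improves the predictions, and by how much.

The trained curve is straightforward. The curve underneath it needs thought, because the gap between them will be our claim.

My first impulse is to permute the weights within each layer. With this model and this kind of recording, though, permuted weights predict worse than a fresh initialization. The gap would come out too wide, most of all for the cackles and chucks. Perhaps large misplaced weights saturate units, or perhaps the learned biases and normalization statistics stop suiting their inputs. Neither account is confirmed, and starting afresh sidesteps both.

Here is my order of work.

1. I'll instantiate the architecture with default initialization and never load the checkpoint into it. Resetting only the convolution weights would leave learned biases and normalization statistics behind.
2. I'll make five such networks with different seeds, for safety, and give them exactly the trained network's fixed preprocessing.
3. I'll fit time-lagged ridge regressions at each layer, with identical folds, lags and tuning procedure.
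4. I'll subtract the average fresh-network score from the trained score, keeping calls and stories apart.
5. I'll add a horizontal line for a linear cochleagram model, using 211 filters between 50 and 8000 Hz, 87.5% overlap and downsampling to 20 Hz, which matches our bins.

I expect the early untrained layers to land near that line. A modest shortfall wouldn't by itself mean I had broken something. If they land far below a regression on the network's own input, I'll look over the preprocessing, activations and regularization.

In the methods I'll confine the remark about permutation to this architecture and squirrel monkey multi-unit responses, since its wider reach remains open. The figure will carry the trained curve, the default-initialized curve and the cochleagram line, and I'll call the distance between the two curves the benefit of training.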